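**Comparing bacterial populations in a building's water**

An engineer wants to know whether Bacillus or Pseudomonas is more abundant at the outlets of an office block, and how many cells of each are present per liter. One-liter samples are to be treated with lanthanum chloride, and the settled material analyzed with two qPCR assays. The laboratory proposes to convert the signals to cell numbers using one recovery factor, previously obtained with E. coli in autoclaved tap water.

An abundance estimate is only as good as the recovery used to correct it. The proposed factor is unsafe for two reasons. Most importantly, lanthanum may perform well in autoclaved tap water and achieve no enrichment in fresh water, so both populations could be underestimated severalfold. Capture also differs among species, so a shared factor can reverse their ranking.

The first task is to secure capture. Dissolve sodium bicarbonate in each sample at 1.68 g per liter (20 mM). Next, add 2 mL of 100 mM lanthanum chloride per liter (0.2 mM). Mix for 20 minutes and let the sample stand for 60. Remove the upper nine tenths, reserving a portion, and homogenize the floc phase before extraction. Bicarbonate probably works by raising alkalinity, although the mechanism is unsettled. Merely setting the pH between 7 and 9 does not have the same effect.

The second task is to verify capture, since experience with different supplies is limited. Spike each organism into the building's non-autoclaved water, with replicates at 0, 10 and 20 mM bicarbonate. Multiply concentration by volume to obtain the copies in the flocs, F, and in the supernatant, S. Efficiency is 100 × F/(F + S). A result near 10% indicates failure, and one above 60% is a sensible goal. If either phase is negative, repeat with a larger spike, around 10⁶-10⁷ CFU per liter. Some species stay below half even with bicarbonate, and membrane filtration may suit them better.

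The final task is conversion. Efficiency describes only the division between phases, so determine each organism's overall recovery, R, by dividing the spike-derived copies in the flocs by those from an equal spike extracted directly. Divide each sample's floc total, expressed as cell equivalents, by its organism's R and the original volume. Only then compare the populations, treating sparse samples cautiously because nondetects are common at low concentrations.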